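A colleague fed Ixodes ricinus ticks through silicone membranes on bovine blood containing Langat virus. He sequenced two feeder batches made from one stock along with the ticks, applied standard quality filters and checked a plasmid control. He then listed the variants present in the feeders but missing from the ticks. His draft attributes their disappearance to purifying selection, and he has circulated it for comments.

The draft may credit selection with removing variants that never existed. Blood can apparently oxidize guanine in viral RNA, producing batch-dependent G>U calls that pass quality filters. His plasmid never encountered blood and cannot rule this out.

He should first compare all twelve substitution types between each feeder batch and the ticks. That means calling samples individually at matched depth, keeping rare variants and separating G>U from C>A in genome orientation. Alongside counts, he needs each X>Y rate: Y bases over total depth at consensus X sites. Rare G>U scattered along the genome and enriched only in feeders would indicate damage. A universal excess would implicate something shared.

An affected baseline should give way to a clean batch or the sequenced stock. Otherwise, he should drop G>U within the affected frequencies from both sample types and mark it uncertain. He can then compare diversity (1 − Σp², with p the allele frequencies) with and without G>U.

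The concern comes from sparse mosquito data, so comparable spectra would justify keeping his baseline.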